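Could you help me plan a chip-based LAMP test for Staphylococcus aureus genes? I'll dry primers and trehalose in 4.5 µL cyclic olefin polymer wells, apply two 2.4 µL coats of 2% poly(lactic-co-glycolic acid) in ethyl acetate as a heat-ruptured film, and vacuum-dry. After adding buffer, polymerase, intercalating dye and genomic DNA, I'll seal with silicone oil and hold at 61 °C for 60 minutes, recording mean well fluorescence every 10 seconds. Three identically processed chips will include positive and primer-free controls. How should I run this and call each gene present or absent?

A dye molecule entering the well meets genomic DNA and roughly 96 µg of PLGA, far more polymer than there will ever be amplicon. Within minutes at 61 °C, the film passes its glass transition, takes up water and ruptures. Dye can then bind the softened polymer, where restricted motion can brighten it, while clouding adds scatter. Since the well mean includes the film, background could plausibly cross a fixed threshold without amplification, although its size needs measuring.

The polymerase meanwhile faces acid from PLGA hydrolysis, but an hour should release too little to overwhelm a normal Tris buffer. Primers dissolve only after rupture, so onset times include a release delay.

Expect fluorescence to rise even in negative wells, making brightness alone misleading. Give primer-free wells identical trehalose, coating, dye and DNA, and add coated no-template wells for each primer set. Load cool, seal promptly, then heat. Subtract each chip's primer-free trace and examine the smoothed derivative. Call a gene present when a distinct sigmoidal rise, roughly at 15 to 45 minutes, exceeds control variation and precedes any no-template amplification. Call it absent when it tracks the coated controls and the positive control amplifies. Repeat ambiguous wells, confirming products by gel.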